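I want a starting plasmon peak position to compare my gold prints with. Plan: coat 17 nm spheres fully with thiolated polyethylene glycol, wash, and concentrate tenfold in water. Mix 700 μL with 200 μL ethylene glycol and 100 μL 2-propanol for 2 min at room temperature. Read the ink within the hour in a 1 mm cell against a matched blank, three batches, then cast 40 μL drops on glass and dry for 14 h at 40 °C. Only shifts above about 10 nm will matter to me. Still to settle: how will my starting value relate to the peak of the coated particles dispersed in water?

Reading a plasmon peak in solution relies on the particles being well separated, in a medium of known refractive index, at a measurable absorbance. Aqueous 17 nm gold meets these conditions and peaks near 520 nm, so the question is whether the ink does too.

The solvent change is small. Adding 20% ethylene glycol and 10% 2-propanol raises the refractive index from 1.333 to roughly 1.36. Small gold spheres shift by roughly 50–100 nm per index unit, and the coating screens part of that response, giving about 1–3 nm. A 10 nm shift would need an index rise of at least 0.1, approaching that of neat ethylene glycol.

Clumping could cause a larger shift and a red shoulder. Citrate-stabilised gold can be vulnerable to solvent changes because it relies on charge repulsion, but these particles have a full, sulfur-anchored polymer layer that stays well solvated in this mostly aqueous mixture. Aggregation within an hour at room temperature is therefore unlikely. Concentration should not distort the reading either, since a typical stock with an absorbance near 1 per centimetre would give about 0.7 in the 1 mm cell after these steps.

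The starting value should be essentially that of the coated particles in water, probably 1–3 nm to the red and around 521–526 nm, with the same band shape. It is a sound baseline for a 10 nm threshold, and larger shifts in the prints can be assigned to changes during casting and drying.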